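When does a band belong to the molecule expected there? On blots measuring glutamate chains added by the enzyme TTLL11, the tubulin region also contains an unidentified modified protein. Counting the whole region makes mutants that barely modify tubulin appear competent.

Transcription assays pose the same question. Start sites are inferred from RNA length at a forced stop, but a downstream transcript that overshoots can match an upstream one. In either assay, position alone merges separate products.

**Worked case**

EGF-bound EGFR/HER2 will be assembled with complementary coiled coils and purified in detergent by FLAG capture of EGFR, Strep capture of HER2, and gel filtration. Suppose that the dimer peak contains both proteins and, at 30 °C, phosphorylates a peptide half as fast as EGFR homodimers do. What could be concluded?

The peak is another shared position, where EGFR homodimers could contribute signal as the extra protein and overshooting RNA do. Half-speed heterodimers would be indistinguishable from inactive ones mixed equally with homodimers.

Only the preparation's activity can be reported until composition is measured. Roughly equal mixtures can survive this purification, although the evidence is scant and the explanation unknown. Determine the molar EGFR:HER2 ratio by quantitative mass spectrometry. Assuming two independent species, a ratio of 1 supports half-speed heterodimers, whereas 3 lets homodimers explain everything. Cross-check by replacing EGFR's dimerization arm, which disrupts homodimers while retaining HER2 binding and phosphorylation in cells, and measure that preparation's ratio as well.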